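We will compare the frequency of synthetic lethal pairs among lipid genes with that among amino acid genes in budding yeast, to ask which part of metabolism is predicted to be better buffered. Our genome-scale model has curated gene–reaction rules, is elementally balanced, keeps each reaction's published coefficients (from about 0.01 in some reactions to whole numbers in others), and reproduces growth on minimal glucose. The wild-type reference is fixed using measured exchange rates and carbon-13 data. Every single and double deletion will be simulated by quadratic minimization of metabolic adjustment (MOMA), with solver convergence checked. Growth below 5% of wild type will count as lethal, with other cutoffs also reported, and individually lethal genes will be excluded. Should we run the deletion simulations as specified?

I need a lethal call to mean the same thing for lipid and amino acid genes. The measured reference limits arbitrariness in the starting fluxes, convergence is checked, and several cutoffs cover the threshold. That leaves the distance being minimized.

Quadratic MOMA sums squared flux changes, and the numerical size of a flux depends on how its reaction is written. If I multiply all of a reaction's coefficients by 0.01, the chemistry is identical, but its flux must be 100 times larger to move the same material. The same physical adjustment then costs 10,000 times more. Elemental balance and maximal growth are unchanged, so neither check would notice, and the carbon-13 fit would be equally good.

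Could that move growth across 5%? Rerouting 0.01 flux units ordinarily costs 0.0001, but in the scaled reaction it costs 1, as much as a sizeable change in central metabolism. The solver could then sacrifice growth to avoid a usable bypass, or prop growth up to keep a heavily weighted flux near its reference. Other cutoffs would only reclassify the same distorted solutions.

Would it cancel between groups? I can't assume so. Fractional coefficients are especially natural in lipid reactions written for averaged or pooled species, so the weighting may track the very categories being compared. Some fractions will be real composition ratios that must be preserved, but keeping the published coefficients guarantees no common overall scale. I don't know the size or direction of the bias, but it could create the difference being sought.

I would not run this as specified. I would first put reactions on a common basis, such as one mole of principal substrate or product, preserving internal ratios, converting bounds and reference fluxes to match, and stating the biomass weight. Then I would run MOMA, checking the group contrast against flux balance deletions, whose growth predictions are independent of scaling.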